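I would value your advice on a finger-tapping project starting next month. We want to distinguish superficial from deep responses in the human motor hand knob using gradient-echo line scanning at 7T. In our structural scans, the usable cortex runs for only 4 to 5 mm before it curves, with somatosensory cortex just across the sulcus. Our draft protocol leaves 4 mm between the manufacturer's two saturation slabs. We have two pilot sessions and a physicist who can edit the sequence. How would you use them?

Have your physicist build four custom saturation bands, with a thin, sharp pair defining the line and a thick pair suppressing the remaining head. This can reach about 4 mm.

Your draft will probably mix curved neighbouring cortex into the depth profile. Transition width grows roughly as slab thickness over time-bandwidth product, so head-covering slabs suppress poorly near their displayed edges. A +4 mm gap yields around 7–9 mm on some scanners, and others need overlap to get there. Forcing them down to a 4 mm line destroys much of the wanted signal.

Prepare the sequence before the pilots.

1. Design two inner Shinnar–Le Roux (SLR) bands, 15 mm thick and 3 mm apart, with time-bandwidth product 19, duration 7.8 ms and flip angle 110°.
2. Design two outer SLR bands, 120 mm thick, with product 2.7, duration 3.8 ms and flip angle 120°. Keep their gradual edges away from the line.
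3. Root-flip the pulses to reduce peak RF power. Choose a TR near 250 ms, because SAR becomes restrictive around 200 ms.

Spend the first pilot measuring the line.

4. Collect phase-encoded images at functional timing, with and without saturation.
5. Calibrate the manufacturer's slabs as a fallback for broader targets. Centre them at ±(T + G)/2 for thickness T and signed gap G. Work down from +4 or +5 mm, overlapping only while adequate centre signal persists.
6. For each arrangement, average about ten cross-line profiles and obtain half-maximum width, retained centre signal and outside signal over total signal. Compute that fraction for both measured and intended widths, since the former favours broad lines.

Use the second pilot to confirm temporal SNR and tapping responses. These working values come from one scanner, and a sharper profile does not establish better functional sensitivity. Keep the narrowest usable arrangement, report its measured width, and check width, centring and residual fat on a saturated, phase-encoded image at every visit.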